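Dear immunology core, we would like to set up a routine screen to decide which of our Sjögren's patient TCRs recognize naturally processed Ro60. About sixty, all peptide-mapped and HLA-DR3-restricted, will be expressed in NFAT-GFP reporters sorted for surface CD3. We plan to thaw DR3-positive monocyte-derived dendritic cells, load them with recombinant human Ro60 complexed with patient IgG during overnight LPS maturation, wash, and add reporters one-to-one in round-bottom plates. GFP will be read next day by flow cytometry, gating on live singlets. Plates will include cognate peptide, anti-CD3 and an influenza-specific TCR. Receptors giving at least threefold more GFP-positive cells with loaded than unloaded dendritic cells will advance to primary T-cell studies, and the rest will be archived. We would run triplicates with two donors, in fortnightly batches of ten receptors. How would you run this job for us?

The selection rule assumes that unloaded dendritic cells display no Ro60, yet human cells make this protein themselves. At a rough 100,000 copies per cell, a well contains around a nanogram, far below the microgram or so that might be added. However, a sensitive T cell can respond to only tens of peptide–HLA complexes. Autophagy and uptake of cells killed by thawing could plausibly supply that many for some epitopes.

The consequence follows from the ceiling on percentages. A receptor giving 2% positive cells without loading and 20% with it passes. One giving 35% and 70% fails, although it may recognize naturally processed Ro60 more sensitively. Once background exceeds a third of the attainable maximum, passing is impossible. Cognate peptide and anti-CD3 establish responsiveness, and the influenza receptor reveals general stimulation, but none explains a high background peculiar to one receptor. Both donors would also supply their own Ro60.

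Timing appears less troublesome. LPS reduces antigen uptake over several hours, whereas immune complexes enter through Fc receptors within minutes to an hour, so simultaneous loading and maturation is reasonable. Mature cells retain peptide–HLA complexes for a day or more, comfortably covering GFP induction. Patient IgG may favour some epitopes, but that is a relevant route of presentation in this disease. Washing removes most free antigen and LPS, and one-to-one culture in round wells provides ample contact.

The screen should run with two linked changes, because archiving the most sensitive receptors is a credible risk, although its frequency is uncertain. First, test every reporter against a DR3-positive presenting line and its Ro60 knockout, in serum-free medium, with peptide added back to confirm presentation. This supplies an antigen-free baseline and separates Ro60 recognition from tonic signalling or other reactivity. Second, advance receptors that either meet the threefold rule or respond in a Ro60-dependent manner, holding any with unexplained responses to unloaded dendritic cells as unresolved instead of archiving them.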